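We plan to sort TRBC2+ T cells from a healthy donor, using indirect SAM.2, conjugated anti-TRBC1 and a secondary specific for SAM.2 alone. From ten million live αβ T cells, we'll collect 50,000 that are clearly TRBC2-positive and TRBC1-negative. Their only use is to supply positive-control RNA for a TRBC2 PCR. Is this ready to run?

Selecting by brightness leaves weakly labelled cells behind, among the negatives. SAM.2 can do this, making TRBC2 usage look lower than it is. Results are mixed across laboratories, so anyone reporting percentages should check their own dual stain for excess double negatives.

You aren't reporting a percentage, however. Missed cells cost you only yield, and even if just a third of the T cells stained, you would have over three million candidates. Those left behind can't alter the RNA in those collected.

Go ahead with SAM.2. Gate the clearly TRBC2-positive, TRBC1-negative singlets, collect your 50,000 and extract as usual.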